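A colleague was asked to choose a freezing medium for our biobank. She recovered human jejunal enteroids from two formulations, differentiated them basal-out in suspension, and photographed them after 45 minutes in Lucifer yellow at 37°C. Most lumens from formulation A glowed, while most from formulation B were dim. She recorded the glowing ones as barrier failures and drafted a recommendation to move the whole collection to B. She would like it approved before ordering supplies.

Counting bright lumens as failures assumes that dye can enter only through leaks, which is unsafe in these cultures. Their apical surfaces face inward, and at 37°C they can secrete Lucifer yellow into the lumen, probably through the efflux pump BCRP. Sound junctions keep it there. Formulation A may therefore have preserved the better tissue, and the order should wait for a retention test.

She should first verify orientation by staining actin or ZO-1, and tally small, round, thin-walled, stem-like structures separately because they may lack a mature barrier. She should then preload both groups with 100 µM dye at 37°C, beginning with 30 minutes and adjusting to the plateau seen in a pilot.

Next, she should image about 40 enteroids per formulation repeatedly for 90 minutes in medium containing calcium. For each, R is luminal intensity over neighboring bath intensity, and retention is R(t)/R(0), with zero marking the end of loading. Finally, she should add enough EDTA to exceed the medium's divalent cations and image 30 minutes later. A previously sealed lumen should dim sharply, with R approaching one.

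An enteroid passes if it takes up dye, keeps it and loses it with EDTA. The retention threshold should separate her untreated and EDTA-treated populations. Those that never load belong in an unresolved category, because they may leak or simply transport poorly. She should choose the formulation by its pass rate, reporting the unresolved fraction alongside.

Two controls would strengthen that choice. Washing away external dye and following background-subtracted luminal signal against its starting value can expose leaks offset by pumping. Parallel loading with the BCRP inhibitor Ko143 would test the mechanism, which matters if freezing has altered transport.

Support for this behavior is limited, and reports from other groups are mixed. She should establish it in our own lines before we commit the collection.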